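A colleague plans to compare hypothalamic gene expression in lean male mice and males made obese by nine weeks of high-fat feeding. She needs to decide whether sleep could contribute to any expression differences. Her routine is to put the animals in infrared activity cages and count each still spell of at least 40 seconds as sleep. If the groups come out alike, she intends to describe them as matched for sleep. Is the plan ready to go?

The plan cannot establish that the groups are matched. Diet-induced obese male mice sleep an extra one to two hours a day by EEG, and scoring pauses in beam breaks fails to recover it. She could therefore dismiss a real sleep difference and misattribute expression changes that follow from it. Moving the cutoff to 20, 30 or 50 seconds does not help.

She should label the beam counts as locomotor activity, record EEG/EMG from both diet groups in the same housing before collecting tissue, and use those sleep totals to interpret the expression data.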